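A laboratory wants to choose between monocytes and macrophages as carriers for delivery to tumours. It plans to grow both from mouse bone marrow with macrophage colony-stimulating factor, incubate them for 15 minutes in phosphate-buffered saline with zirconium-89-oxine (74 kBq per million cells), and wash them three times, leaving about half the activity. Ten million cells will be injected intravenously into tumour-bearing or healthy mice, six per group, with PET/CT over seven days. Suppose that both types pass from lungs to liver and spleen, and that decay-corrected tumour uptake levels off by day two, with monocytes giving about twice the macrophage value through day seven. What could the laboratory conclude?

Zirconium-89-oxine crosses cell membranes and leaves its zirconium bound to intracellular proteins. With a half-life of about 78 hours, it can be followed for a week, and decay-corrected activity shows where the injected cells have carried it. Division shares the label between daughter cells without increasing the total.

The label also irradiates its carrier, which raises the question of whether these cells remain healthy enough to home normally. They retain about 37 kBq per million, or roughly two decays per cell per minute. Most of the emitted energy escapes the cell, leaving a self-dose of very roughly a few gray spread over the week. That could slow a rapidly dividing population, but monocytes and macrophages tolerate such protracted exposure fairly well and need not divide to enter a tumour. The difference is also established by day two, when less than half the week's dose has accumulated. Both types receive the same labelling, and monocytes are generally the more radiosensitive, so damage would tend to narrow their advantage. Radiation is an unlikely explanation for the result.

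The laboratory can conclude that monocytes deliver about twice as much of the injected label to these tumours and are the better carrier candidate in this model. Accumulation occurs mainly in the first two days, and the delivered label remains through day seven. Both types also pass through the lungs and collect in liver and spleen, so those organs would receive cargo too.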